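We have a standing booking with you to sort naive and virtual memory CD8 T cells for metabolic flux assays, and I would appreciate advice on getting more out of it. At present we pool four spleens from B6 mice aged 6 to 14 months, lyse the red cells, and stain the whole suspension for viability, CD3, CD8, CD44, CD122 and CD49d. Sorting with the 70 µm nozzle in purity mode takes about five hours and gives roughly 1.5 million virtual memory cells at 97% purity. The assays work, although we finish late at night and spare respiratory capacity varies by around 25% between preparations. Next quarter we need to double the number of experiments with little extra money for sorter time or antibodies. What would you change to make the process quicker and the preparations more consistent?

The biggest gain will come from magnetic CD8 enrichment before staining. CD8 cells are only about a tenth of the spleen, so this should bring the sort down to around an hour, and the savings should cover the beads.

1. Use negative selection for total CD8 cells, since naive kits remove CD44-high cells. Most kits let you skip lysis. Split one preparation first to confirm virtual memory recovery. Homemade biotin cocktails with streptavidin beads are cheaper but need titrating.
2. Stain the enriched cells in about a fifth of your current volume at the same antibody concentrations.
3. Narrow the ages to a two-month window and use one sex. Virtual memory frequency and spare respiratory capacity both rise with age, so this probably explains some of your variation.
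4. Add anti-Ly49C/F/I/H (clone 14B11) and sort Ly49-negative virtual memory cells. Your gate also captures Ly49-positive regulatory CD8 cells, whose share changes across your age range. This lowers yield and may not matter in every colony or assay, so first check both fractions' numbers and respiration.
5. Try the 85 µm nozzle, which is gentler, keeping purity mode and collecting into chilled medium with 20% serum. Stay with 70 µm if respiration is no better.
6. Rest cells for a fixed hour at 37°C, recount, and plate equal live numbers, typically 200,000 per well in a 96-well format. Titrate FCCP once for each subset, across roughly 0.5 to 2 µM.

Two preparations should then fit within your current booking. Track the naive cells across runs, because both subsets shifting together suggests handling or assay variation.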